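Brighter organoids, yet more dye-exporting pump in the tissue: that oddity from the gut literature stays with me. Calcein fluoresces only after enzymes process it, and microbial colonization possibly increases those enzymes, making good pumping look poor.

I also read that mice without alpha-synuclein can keep more nerve fibres after spinal injury and still walk worse, probably because dopamine drive is weak. In both, the manipulation seems to affect the step that turns the hidden quantity into a score.

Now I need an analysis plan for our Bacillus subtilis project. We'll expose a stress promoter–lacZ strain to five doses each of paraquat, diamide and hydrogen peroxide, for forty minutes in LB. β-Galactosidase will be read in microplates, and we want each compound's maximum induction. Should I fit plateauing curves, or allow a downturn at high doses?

My score also needs a conversion step inside treated cells, and if that step falters as the dose rises, the curve will bend on its own. Active LacZ is my equivalent of dye processing or dopamine drive. I could fit a beautiful maximum that merely marks where the reporter starts failing.

In mycobacteria, oxidants can lower the enzyme's activity, probably by damage, understating induction differently for each agent and escaping solvent, survival and promoterless controls. I can only suspect this in Bacillus, so the choice of curve must wait. I'll incubate untreated extract with every dose for forty minutes, then treat a constitutive fusion and compare activity with mRNA. I'll fit enzyme data only if neither shows a loss beyond scatter. Otherwise I'll measure all three series by quantitative RT-PCR and take the maxima from those.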